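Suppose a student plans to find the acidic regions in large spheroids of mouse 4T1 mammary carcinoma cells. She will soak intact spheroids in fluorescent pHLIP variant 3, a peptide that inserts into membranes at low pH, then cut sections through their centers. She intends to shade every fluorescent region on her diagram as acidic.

**Does fluorescence prove acidity?** No. Spheroid rims can label nonspecifically, so her shading could include non-acidic cells.

**Must the signal fade inward?** No. Large HCT116 spheroids with little necrosis show a moderate rim, a dip at 50-100 µm and a much brighter core. Whether 4T1 behaves similarly needs checking.

**What should she do?** Starting with 2 µM for 24 hours, label separate spheroids with pHLIP and non-inserting K-pHLIP. Image both at identical settings, plot intensity against depth, and shade only viable regions labeled by pHLIP alone.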